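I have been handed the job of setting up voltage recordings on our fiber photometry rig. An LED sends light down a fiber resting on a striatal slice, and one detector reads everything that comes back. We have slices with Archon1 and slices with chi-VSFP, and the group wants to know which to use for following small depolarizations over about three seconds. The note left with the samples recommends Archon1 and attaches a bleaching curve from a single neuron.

A bulk signal drifts with everything that fluoresces in the collected volume. That curve describes one laser-lit cell, so it cannot rank these preparations. My LED will excite Archon1 weakly, which could leave fading background in charge of the baseline. I should be ready for Archon1 to be the dimmer option and lose several percent per sweep, while chi-VSFP loses nearer one. That expectation comes from scant wide-field evidence, with the cause untested, so I need numbers from this fiber.

At each position I will record three seconds without stimulation at working power. I will calculate 100 × (F_start − F_end) / F_start on the raw signal, and keep brightness and absolute loss to see whether a small denominator explains any difference. An unlabeled slice with each filter set will give me the background.

Then I will subtract the unstimulated trace from the evoked one, divide by resting fluorescence, and see whether another unstimulated sweep comes out flat. I will score sensitivity separately, since Archon1 could give both the bigger response and the worse baseline.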